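A hasty reader, seeing a bacterium swim away from acid despite a deleted receptor, would decide that the receptor has no part in acid sensing. In Helicobacter, that can be wrong. Two receptors cover for each other, and only the double mutant stays put. Generally, an unchanged outcome cannot distinguish an unused component from one with a backup.

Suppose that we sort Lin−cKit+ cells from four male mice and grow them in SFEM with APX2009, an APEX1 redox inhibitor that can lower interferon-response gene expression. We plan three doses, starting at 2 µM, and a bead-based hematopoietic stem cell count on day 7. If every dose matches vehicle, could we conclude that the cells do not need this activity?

The dose series attacks the same route three times, much like deleting the same receptor again. The count corresponds to escape, and secreted cytokines are the suspected second receptor. We would risk dismissing a real requirement.

Albumin-containing SFEM drives differentiation and inflammatory cytokine production, and can mask dependencies tied to basal interferon signaling. Cytokine compensation is plausible but unproven, since albumin might also bind the drug. Record only "no defect detected in SFEM", and proceed as follows.

1. Prepare low-inflammation F-12 medium with 0.1% polyvinyl alcohol (PVA), insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO.
2. Split each donor between vehicle and 2 µM APX2009 in both media.
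3. Measure supernatant CCL5, IL-1β and IFN-β to check that the environments differ.
4. Calculate inhibitor-to-vehicle ratios from absolute stem cell counts. A consistently lower ratio in PVA indicates a dependence that SFEM hides.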